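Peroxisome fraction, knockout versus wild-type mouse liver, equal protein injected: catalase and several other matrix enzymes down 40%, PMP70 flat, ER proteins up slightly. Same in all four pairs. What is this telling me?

My best bet is a matrix protein import defect. Flat PMP70 with less matrix content suggests that peroxisomal membranes are still made but are partly empty. The small ER rise is probably because, at equal protein, contaminants fill the space left by missing enzymes.

The next possibility is that knockout peroxisomes are fragile and leak during preparation. Third is lower enzyme expression, for example through reduced PPAR alpha signaling, though that would often lower PMP70 too.

To separate these, blot whole homogenate, cytosol and peroxisomes for catalase, thiolase, ACOX1 and PMP70, loading equal tissue equivalents. Thiolase and ACOX1 are cleaved after import, so accumulating precursors support an import defect. Mature enzymes in the cytosol suggest leakage, which calls for gentler homogenization of fresh liver. Lower totals with normal processing warrant qPCR, since either reduced expression or degradation could be responsible.

Your existing data can help today. Leakage usually spares urate oxidase in the crystalline core while releasing catalase readily. Also compare PTS1 with PTS2 cargo, and normalize to several membrane proteins, including PEX14.

If the blots are ambiguous, stain liver sections for catalase and PMP70. Diffuse catalase with punctate PMP70 shows mislocalization in the intact tissue.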